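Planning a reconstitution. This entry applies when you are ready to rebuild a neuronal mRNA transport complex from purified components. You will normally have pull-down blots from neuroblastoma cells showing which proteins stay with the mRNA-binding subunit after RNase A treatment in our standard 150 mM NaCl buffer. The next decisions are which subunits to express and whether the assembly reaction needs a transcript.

Do not omit RNA on the strength of those blots. A compact particle may hide its RNA from the nuclease in standard buffer, and its proteins alone may never assemble.

1. Prepare two lysate tubes each at 150, 450 and 600 mM NaCl, because high salt during digestion can expose buried RNA.
2. Add RNase A (100 µg/mL) to one and buffer to its twin, so that salt damage is distinguishable from digestion.
3. Incubate equally and check the remaining RNA, since salt changes nuclease activity.
4. Pull down, wash alike and blot. Normalize each subunit to bait to correct for recovery, then divide digested by undigested. Collect about four independent repeats.
5. Include a transcript if this value drops at high salt, as that indicates a concealed RNA bridge.
6. Attempt protein-only assembly for subunits retained throughout, remembering that an unidentified protein could connect them.
7. If salt alone strips a subunit, try an intermediate concentration. Failing that, assemble with and without RNA, because its requirement remains unknown.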